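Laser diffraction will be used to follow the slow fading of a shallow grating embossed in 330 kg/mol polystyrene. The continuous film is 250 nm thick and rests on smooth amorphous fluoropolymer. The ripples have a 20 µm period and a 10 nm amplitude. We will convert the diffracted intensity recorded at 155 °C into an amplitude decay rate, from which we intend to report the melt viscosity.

We will calculate viscosity as η = γq⁴(h³ + 3bh²)/(3Γ), using surface tension γ, wavenumber q, thickness h, amplitude decay rate Γ and slip length b. Omitting b would make η about five times too small, since slip dominates even when slow flow suppresses it. We will use 345 nm because b plateaus near 300–350 nm above roughly 100 kg/mol, scaling as monomer size times monomers between entanglements. Tens of nanometres would describe short chains only. As this value comes from step geometries, a matching grating on bare silicon will verify the result.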